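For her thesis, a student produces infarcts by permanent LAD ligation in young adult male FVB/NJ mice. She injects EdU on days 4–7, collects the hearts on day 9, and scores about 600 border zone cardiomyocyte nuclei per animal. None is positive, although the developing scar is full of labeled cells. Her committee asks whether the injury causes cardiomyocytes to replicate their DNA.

**1. Can she answer no?**

She cannot. The labeled scar proves that EdU arrived, but each injection records only a brief period. In these mice, cardiomyocyte DNA synthesis is greatest around days 12–15, well after the interstitial burst. A first-week schedule reads about tenfold lower, or worse, and can look entirely negative.

**2. What should she do with her next cohort?**

She should give 200 µg EdU intraperitoneally on each of days 12–15 and collect on day 17, including shams. She should identify cardiomyocyte nuclei with a Tnnt2 intronic RNAscope probe and score the border and infarct separately. Evidence for the exact peak is thin, so adding earlier and later four-day windows, with the same dose and harvest delay, is a useful check.

**3. Will 600 nuclei then be enough?**

No. Even at the peak, only around 0.5% of border and 2% of infarct cardiomyocyte nuclei label, so 600 border nuclei would yield about three positives. Relative counting error is about 1/√k for k positives. Reaching 20% takes 25 positives, or roughly 5,500 border or 1,300 infarct nuclei.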